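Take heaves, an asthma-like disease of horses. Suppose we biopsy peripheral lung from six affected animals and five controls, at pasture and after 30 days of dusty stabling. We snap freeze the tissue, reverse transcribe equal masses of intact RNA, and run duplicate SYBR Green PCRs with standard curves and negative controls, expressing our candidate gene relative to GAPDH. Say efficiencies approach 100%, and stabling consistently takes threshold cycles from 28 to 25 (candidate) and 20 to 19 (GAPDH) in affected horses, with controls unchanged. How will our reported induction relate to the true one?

I'll start with the arithmetic. At near-perfect efficiency, the candidate's three-cycle drop means eightfold more template, and GAPDH's one-cycle drop means twofold more. Dividing one by the other, we would report a fourfold induction.

That division is only appropriate if the GAPDH change reflects how much material reached the reaction. Could the stabled samples simply have yielded twice as much cDNA? One cycle in a single sample wouldn't trouble me, but we loaded equal masses of intact RNA, and the shift appears consistently in affected horses while controls stay put. A technical explanation would need a twofold bias in quantification or reverse transcription confined to that one group and time point. That seems unlikely unless those samples were processed as a separate batch.

A real rise in GAPDH is much more plausible. Dust exposure in heaves brings airway obstruction, local hypoxia and inflammatory cells, and GAPDH is a glycolytic gene that responds to hypoxia and cell activation. Normalizing to it would then divide away part of the response we want to measure, and a twofold shift is substantial against an eightfold signal.

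I also wonder what the true induction means in a biopsy whose cell mixture has changed. Incoming leukocytes could contribute either transcript, so these measurements describe the tissue and cannot establish induction within any one cell type.

So I expect our reported fourfold induction to be about half the true increase of roughly eightfold per unit of total RNA. The direction is right, but the size is understated. I would report the GAPDH shift and renormalize to the geometric mean of several reference genes shown to be stable in these samples, using an RNA spike-in to check reverse transcription.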